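A plant biologist would naturally assume that a premixed medium equals the published recipe. Some premixes, however, include citrate, which binds metals and can open a zinc gap between otherwise similar genotypes. Giving every seedling the same mix is no protection, since they react unequally. Any standard supply may have unadvertised effects that fail to cancel.

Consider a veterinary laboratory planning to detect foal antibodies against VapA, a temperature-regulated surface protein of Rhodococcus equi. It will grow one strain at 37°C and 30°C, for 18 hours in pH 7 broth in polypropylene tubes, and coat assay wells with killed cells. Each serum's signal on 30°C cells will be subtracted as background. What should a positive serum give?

The subtraction assumes that a shared commercial product contributes nothing, or contributes equally. But an unspecified property can move one group much more than the other. Read tubes for premix, and temperatures for genotypes. If the background cells make VapA, real antibody binding will be subtracted, and a serum that should score strongly could look weak or negative.

Which outcome appears may depend on the lot. Some plastic tubes activate vapA at 30°C, raising its mRNA roughly seventyfold over glass, while other lots of the same product don't. No culprit like citrate has been identified, and solvent washing is unreliable. Grow the starters and both antigen cultures in glass, then confirm by immunoblot that the 30°C cells lack detectable VapA before coating any wells. Allow a plastic lot only after several of its tubes have matched glass at 30°C.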